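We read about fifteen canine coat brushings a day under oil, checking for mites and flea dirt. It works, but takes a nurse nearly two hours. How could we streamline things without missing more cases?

The biggest saving is probably to make wet paper your main flea dirt test and to screen for mites at lower power. In dogs, paper tends to catch more traces, probably because a halo is easier to see than a speck in oil. First time each step for a day, in case labelling and reporting account for much of your eight minutes per sample.

Collect the brushings dry, tease out the hair and shake the debris into a Petri dish. Scan the dish and hair under a stereo microscope at 20x to 30x, following a grid drawn underneath. This covers far more material than a slide, and Cheyletiella often gives itself away by moving. Mount only suspect objects in oil, confirming them at 100x. Then tip the remainder, even if it looks clean, onto white blotting paper, leaving out bloody crusts, which also stain. Add three drops of water, start the next sample and check for red-brown halos after ten minutes' drying.

Without a stereo microscope, put half on paper, make one thin, hair-free oil mount from the rest and scan the whole coverslip with the 4x objective and the condenser lowered. Either way, count flea dirt seen on either test, as paper misses some too. Prepare samples in batches of five and use tick-box reports. Keep searching for mites in flea-positive samples, since dogs can have both.

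Before switching, run both methods on split samples, read independently, until you've included at least twenty positives, with some light mite infestations among them. That will expose any large loss of sensitivity. Dogs with suspected Sarcoptes or Demodex still need scrapes or plucks, as brushings usually miss both.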